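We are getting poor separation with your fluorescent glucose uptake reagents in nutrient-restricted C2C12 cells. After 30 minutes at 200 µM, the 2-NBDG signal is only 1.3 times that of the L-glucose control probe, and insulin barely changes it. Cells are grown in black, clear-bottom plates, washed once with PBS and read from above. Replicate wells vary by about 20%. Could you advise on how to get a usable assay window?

Your likeliest problem is background from leftover probe, made worse by reading from above. Wash three times quickly with ice-cold PBS containing calcium and magnesium, then read immediately from below at about 465/540 nm. Pipette gently and normalize to a nuclear stain, since cell loss may explain your variation.

Next, check for glucose competition and high basal uptake. Serum-starve for three to four hours, then use glucose-free buffer for 30 minutes, adding 100 nM insulin for the last 20. Try both probes at 50, 100 and 200 µM for 10 to 30 minutes. Include unrestricted cells, because restriction can raise basal uptake and mask stimulation. Use myotubes differentiated for five to seven days, as myoblasts have little GLUT4. Even myotubes often respond less than twofold.

To separate these causes, run one plate comparing one and three washes, with cell-free wells, unstained cells and 20 µM cytochalasin B. Bright cell-free wells indicate carryover, while bright unstained cells indicate autofluorescence to subtract. A parallel phospho-Akt blot will confirm that the insulin works.

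If cytochalasin B barely lowers the corrected signal, stop optimizing, because 2-NBDG can enter cells independently of glucose transporters. A luminescent or radiolabeled 2-deoxyglucose assay is then the better choice.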